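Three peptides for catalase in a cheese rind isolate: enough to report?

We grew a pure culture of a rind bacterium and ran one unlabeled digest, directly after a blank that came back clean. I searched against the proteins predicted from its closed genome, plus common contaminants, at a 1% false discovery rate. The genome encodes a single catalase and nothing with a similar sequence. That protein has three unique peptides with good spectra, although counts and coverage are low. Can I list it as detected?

Most people accept two unique peptides, a rule that can give false positives when the target has many close relatives. In that setting, even a strain without the gene may produce a few weak matches, possibly through misassignment or carryover. You would then need to compare strains for both coverage of the distinguishable sequence and abundance of the same peptides.

Your genome settles that concern. It contains the catalase gene and encodes no similar protein whose peptides could be confused with it. The culture was pure, the blank was clean, and there were no multiplexed samples to contribute signal.

So apply the usual rule and list the catalase as detected. Give the three peptides, their scores, the database and the false discovery threshold. Low counts and limited coverage are common for less abundant proteins in a whole-cell digest, and they give you no reason to dismiss these matches. Detection does not establish enzyme activity, so add an ordinary peroxide bubble test if you also want to describe the isolate as catalase positive.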